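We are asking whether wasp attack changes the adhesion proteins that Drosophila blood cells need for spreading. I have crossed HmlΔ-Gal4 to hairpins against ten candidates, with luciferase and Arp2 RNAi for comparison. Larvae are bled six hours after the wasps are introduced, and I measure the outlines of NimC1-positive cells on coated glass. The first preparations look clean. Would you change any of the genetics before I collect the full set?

Your NimC1-positive cells, collected at six hours, are plasmatocytes, and mature lamellocytes have yet to appear. Had you been scoring lamellocytes a couple of days later, I would recommend Tep4-Gal4 with a Rac2 RNAi control, because those cells silence HmlΔ-Gal4 and look normal without Arp2/3. Plasmatocytes express your driver and depend on that complex to spread, so keep your crosses. Confirm that Arp2 RNAi gives spiky cells, then compare each candidate's area and circularity (4π × area / perimeter²) with luciferase, in both attacked and unexposed larvae.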